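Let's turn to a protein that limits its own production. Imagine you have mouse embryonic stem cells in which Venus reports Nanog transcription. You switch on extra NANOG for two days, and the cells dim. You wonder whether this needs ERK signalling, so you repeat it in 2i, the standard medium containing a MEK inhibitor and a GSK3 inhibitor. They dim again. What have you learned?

You have learned less than you might think, because adding an inhibitor does not guarantee that a pathway stays off. In 2i, phosphorylated ERK disappears for about four hours after feeding. From around eight hours it comes back, through a full micromolar of PD0325901, with or without extra NANOG. The GSK3 inhibitor, CHIR99021, is responsible, although we don't know how.

So take the drugs apart. Grow cells for two passages in serum/LIF with neither, each, or both. The culture that matters most has 1 µM PD alone, where ERK stays suppressed all day.

In each medium, confirm induction, divide the induced median fluorescence by the uninduced median, and subtract that ratio from one. Remove background first, and use at least three biological replicates. Expect repression to persist with both drugs and disappear with PD alone. That pattern points to ERK dependence.

Laboratories don't all agree on this, so check your own cells by blotting phosphorylated and total ERK every few hours across both days. You may claim independence only when repression survives with ERK demonstrably off throughout.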